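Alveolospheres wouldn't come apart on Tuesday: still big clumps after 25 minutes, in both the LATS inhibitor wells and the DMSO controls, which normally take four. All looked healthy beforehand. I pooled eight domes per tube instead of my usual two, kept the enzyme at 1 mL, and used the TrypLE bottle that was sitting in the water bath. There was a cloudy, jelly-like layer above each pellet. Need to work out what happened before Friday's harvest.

That layer was almost certainly leftover Matrigel. Four times the usual gel in the same 1 mL kept the enzyme from the cells, which explains the controls failing too.

1. Return to two domes per mL, or use 4 mL for eight.
2. Remove the gel first with 30 minutes in ice-cold Cell Recovery Solution, then spin at 300 g for five minutes at 4°C. If jelly remains, wash cold again before aspirating, as it traps organoids.
3. Use a fresh TrypLE aliquot, since prolonged warming may have contributed. Comparing both bottles on two spare control domes each would settle that before Friday.

If the jelly is stringy, add DNase I at 0.1 mg/mL. Time the LATS inhibitor wells separately, as they may still need longer than controls.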